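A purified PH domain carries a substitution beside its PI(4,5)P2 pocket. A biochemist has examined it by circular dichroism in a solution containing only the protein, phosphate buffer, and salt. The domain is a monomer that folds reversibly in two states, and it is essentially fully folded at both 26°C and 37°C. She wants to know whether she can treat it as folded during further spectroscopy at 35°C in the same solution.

Endpoints can mislead in living yeast, where a pocket mutant may fail at 35°C yet grow at 37°C, possibly because heated cells make more PI(4,5)P2. This cuvette contains neither cells nor lipid, so ordinary folding thermodynamics applies.

1. For two states, the folded fraction is f = 1/(1 + K), where K is the unfolding equilibrium constant.

2. Its temperature dependence is d(ln K)/dT = ΔH/(RT²), where ΔH is the unfolding enthalpy, R is the gas constant, and T is absolute temperature.

3. Unfolding increases a protein's heat capacity, so ΔH rises with temperature. The slope of ln K can therefore change from negative to positive, but not the reverse.

4. Consequently, K has no peak inside the interval, and f has no dip. The folded fraction at 35°C is at least the smaller of the two measured values.

Both measurements show an essentially fully folded domain, so she can go ahead at 35°C. That conclusion concerns folding in this buffer and makes no claim about growth of cells carrying the substitution.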